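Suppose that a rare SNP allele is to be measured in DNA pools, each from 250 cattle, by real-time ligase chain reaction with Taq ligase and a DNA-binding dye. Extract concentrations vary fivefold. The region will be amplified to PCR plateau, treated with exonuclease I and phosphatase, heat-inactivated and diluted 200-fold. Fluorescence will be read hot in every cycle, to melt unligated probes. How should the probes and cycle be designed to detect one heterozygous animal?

Unequal input is the obvious concern, but amplification to plateau evens that out. Less obvious is that the cycle contains a step meant only for measurement, during which nothing switches the enzyme off. Such a step gives side reactions time to proceed. Even a very slow one can matter if its product is amplified along with the real signal.

In this assay, probes probably bind for an instant to wild-type template or to each other during the read, and the ligase seals some of them. Wild-type pools then reach threshold early. One heterozygote contributes only one allele in 500, or 0.2%, so a detection limit drifting from 0.1% to 0.3% would leave that carrier unreported.

The read hold should therefore be designed as a second ligation step, even at 5–10°C above the probes' predicted Tms. Ten additional seconds can make detection and quantification limits about three times worse, although the size will vary between assays.

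On each strand, pair a shorter probe of Tm 65–67°C with one of 69–70°C, keeping the product's Tm at least 10°C higher. Ligate for about 6 seconds at 54°C. Use a melt curve to find the hottest read that leaves the product double-stranded, and hold it only as long as reliable acquisition requires. Establish the limits with frequency standards and about 25 wild-type samples, and measure them again whenever the timing changes.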